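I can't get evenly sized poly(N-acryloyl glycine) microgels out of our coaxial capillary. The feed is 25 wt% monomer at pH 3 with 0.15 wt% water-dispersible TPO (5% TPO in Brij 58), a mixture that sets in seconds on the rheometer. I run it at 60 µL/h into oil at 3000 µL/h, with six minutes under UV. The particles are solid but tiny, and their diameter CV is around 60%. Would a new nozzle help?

Tiny particles with scattered sizes typically form when the aqueous stream jets and breaks up irregularly. Your initiator is the likely reason, because 95% of it is surfactant. That lowers the interfacial tension γ and raises the capillary number μU/γ, where μ and U are the oil's viscosity and velocity. Flows that would otherwise drip can then jet, which a rheometer film cannot reveal.

Keep the nozzle and cut the powder to 0.001 wt%. Disperse 10 mg in 10 g of water and use 10 mg of this per gram of feed. Better still, test tenfold dilutions on your rheometer and pick the lowest that gels reliably.

Secure the cure by keeping 25 wt% monomer and extending exposure to about 20 minutes, or ten film gel times if that is longer. At 3.06 mL/h, 20 minutes takes roughly 1 mL of illuminated FEP tubing.

The loading at which jetting begins is not established, so size about 100 particles, aiming for a CV below 10%. If FTIR shows poor conversion, add tubing before powder.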